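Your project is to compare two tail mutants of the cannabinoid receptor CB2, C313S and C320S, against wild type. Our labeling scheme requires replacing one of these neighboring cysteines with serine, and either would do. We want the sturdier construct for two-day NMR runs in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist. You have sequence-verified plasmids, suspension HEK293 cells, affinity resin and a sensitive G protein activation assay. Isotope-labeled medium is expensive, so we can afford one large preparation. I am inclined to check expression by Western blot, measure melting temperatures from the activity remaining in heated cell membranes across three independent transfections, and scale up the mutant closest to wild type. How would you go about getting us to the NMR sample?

Swapping cysteine for serine changes one sulfur to oxygen in a roughly 40 kDa protein, outside the transmembrane bundle, so gross misfolding is unlikely. Expression matters somewhat more, since halving the yield quadruples the NMR time needed for equal signal to noise, but your Western blot should catch a difference that large. Replication also looks adequate. If melting temperatures scatter by about a degree, three transfections will resolve differences of roughly three degrees.

The harder question is whether a ranking in membranes carries over to detergent. Cysteines just beyond the seventh helix are common palmitoylation sites, so either substitution could remove a sixteen-carbon anchor, and the two positions need not be equally modified. In a bilayer, amphipathic helix 8 has a broad surface to lie against, and surrounding lipids support the bundle, so losing that anchor may cost little. A small Façade-TEG micelle offers quite different support, even with cholesteryl hemisuccinate and agonist. Both mutants could therefore melt like wild type in membranes yet differ once purified.

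A small hidden difference would be enough. Lowering the barrier to inactivation by one kilocalorie per mole speeds decay about fivefold. For illustration, a five-day half-life would become one day, leaving 25% active receptor after your run instead of about 75%. I cannot tell which mutant would suffer, but I am fairly confident that membrane melting alone is an unsafe basis for your only labeled preparation.

I would purify both mutants and wild type from small unlabeled cultures into the exact NMR mixture, using your three transfections. Hold them at the acquisition temperature, as near the NMR concentration as practical, and sample at zero, 24 and 48 hours. Reconstitute the aliquots identically into liposomes before measuring G protein activation, so that detergent does not distort the readout. Then spend the labeled medium on the mutant that retains the most activity after two days at a workable yield.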